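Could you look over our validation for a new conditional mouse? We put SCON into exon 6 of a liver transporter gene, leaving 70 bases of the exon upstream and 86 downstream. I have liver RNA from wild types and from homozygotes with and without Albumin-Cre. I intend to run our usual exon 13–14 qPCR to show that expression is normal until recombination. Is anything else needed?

Yes, add an assay spanning the join between those 86 bases and exon 7. SCON's donor may reach directly to exon 7, omitting them from a share of messages without Cre and virtually all with it. Your usual assay could look normal regardless.

Calculate 100 × 2^(−ΔΔCt) against wild type for both targets, and suspect skipping if the added one reads lower. Only some alleles misbehave, in an unknown proportion, so let your livers settle it.

Your site is sensible, because losing 86 bases shifts the frame. Verify that an early stop follows.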